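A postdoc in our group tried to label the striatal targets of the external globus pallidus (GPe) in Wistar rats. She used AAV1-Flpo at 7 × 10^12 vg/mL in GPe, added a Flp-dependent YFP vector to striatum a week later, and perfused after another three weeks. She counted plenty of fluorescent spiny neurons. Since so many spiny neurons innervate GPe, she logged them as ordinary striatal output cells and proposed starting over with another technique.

GPe boutons are about five times as dense in matrix as in striosomes, while the neurons sending axons to GPe are equally dense in both. Her slides therefore hold evidence about transport direction that projection size cannot provide. AAV1 can travel retrogradely, but under these conditions it appears mainly to label recipients, and she may be discarding a successful experiment.

She should stain for mu-opioid receptor and count YFP somata in striosomes and equal adjacent matrix patches inside the reporter's spread. She also needs rats given 5% FluoroGold in GPe at least four days before perfusion, plus separately labeled GPe boutons confirmed to contain VGAT rather than VGluT1 or VGluT2.

The deciding quantity is each animal's matrix count divided by its combined count. A YFP value near FluoroGold's would back her reading. A pronounced shift toward the boutons would justify calling the cells putative recipients, provided a constitutive reporter with the same capsid labels striosomes. Not every laboratory finds such selectivity, so she should let this comparison decide whether to start over.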